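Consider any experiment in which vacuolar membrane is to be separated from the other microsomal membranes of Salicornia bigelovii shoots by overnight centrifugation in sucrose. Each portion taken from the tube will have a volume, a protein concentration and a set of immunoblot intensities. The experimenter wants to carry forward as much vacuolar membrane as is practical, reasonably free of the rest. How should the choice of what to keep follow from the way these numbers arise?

Begin with the motion of one vesicle. Its velocity is proportional to its buoyant density minus the density of the surrounding solution. It sinks while that difference is positive and stops when it reaches zero.

A sucrose step therefore acts as a threshold. The customary 22% layer, at about 1.09 g/mL, supports lighter vesicles and admits denser ones. On overnight gradients, tonoplast from these shoots bands at an estimated 1.12 g/mL, or 26–31% sucrose. The difference is positive, about 0.03 g/mL, so keeping only what rests above 22% risks losing much of it, although the size of that loss is not established.

It follows that the tube should span densities on both sides of the band. Homogenize in buffer matched to sap osmolality with sucrose, pellet microsomes at 100,000 × g, and load them on a continuous 20–45% gradient. Spin at 100,000 × g for 14 hours at 4°C, take twelve 2 mL fractions and determine their densities with a refractometer.

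Next consider the blot. Within its linear range, the V-ATPase signal S from a lane is proportional to the marker's concentration multiplied by the volume loaded, v. For a fraction of volume V, the relative amount of marker is thus

A = S × V / v.

That fraction's share of the recovered marker is

share = A / (sum of A over all fractions).

When lanes receive equal protein, v varies among them, and S alone measures enrichment. A fraction containing very little membrane can then give the darkest lane. Calculating the share restores the information about recovery.

Finally, membrane populations overlap in density, so any pool will be enriched rather than pure. Plot plasma membrane H⁺-ATPase and thylakoid PsbA alongside the V-ATPase shares to see that overlap, and pool the adjacent fractions that form the V-ATPase peak.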